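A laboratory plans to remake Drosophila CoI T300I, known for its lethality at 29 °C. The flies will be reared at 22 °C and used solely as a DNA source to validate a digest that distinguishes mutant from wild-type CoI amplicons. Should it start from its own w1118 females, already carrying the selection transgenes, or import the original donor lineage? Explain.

Rebuilding a mutation in another lineage can separate it from a variant on which its phenotype depends. T300I kills with CoIII leucine 109, but is rescued by the proline found in most stocks. Anyone seeking the lethality must therefore match the original mitochondrial haplotype, and these w1118 mutants may well be healthy.

However, this laboratory will read only whether a CoI fragment is cut. Rescue leaves the mutant base in place, and CoIII lies outside the fragment, so neither residue can alter the bands. The laboratory should use its own females and save the delay of importing. It can select the mutant, confirm CoI as usual, and run the digest beside DNA from the unselected stock.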